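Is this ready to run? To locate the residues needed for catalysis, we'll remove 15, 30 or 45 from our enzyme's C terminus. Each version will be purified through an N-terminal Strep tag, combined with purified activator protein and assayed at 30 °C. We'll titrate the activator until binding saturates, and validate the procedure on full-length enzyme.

Most people would worry about weakened binding, but your titration covers that. I'm more concerned that the fragments are produced alone, since one subunit may owe its working shape to another. A nanobody can ignore two histones individually yet recognise the pair, probably because its target surface exists only when they associate.

Your fragments may likewise depend on the activator for their shape, making dispensable residues appear essential. Limited evidence shows that a truncation can bind a late-arriving partner and remain inactive, yet work after co-expression, probably because early contact prevents aggregation. Full-length enzyme can pass your validation regardless.

Before starting, add a co-expressed preparation of every construct. Purify through the Strep tag, discard aggregates by gel filtration, and compare both routes at equal enzyme concentration. Suspect a catalytic requirement only if both fail despite a soluble, unaggregated complex.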